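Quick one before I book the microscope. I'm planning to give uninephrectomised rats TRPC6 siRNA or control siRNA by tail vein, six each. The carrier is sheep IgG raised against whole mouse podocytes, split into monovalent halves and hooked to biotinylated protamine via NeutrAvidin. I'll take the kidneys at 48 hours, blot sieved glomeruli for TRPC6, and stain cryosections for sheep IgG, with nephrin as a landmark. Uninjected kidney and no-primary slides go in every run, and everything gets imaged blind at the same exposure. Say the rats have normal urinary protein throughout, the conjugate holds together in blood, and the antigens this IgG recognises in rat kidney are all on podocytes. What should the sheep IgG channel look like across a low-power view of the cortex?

Half an IgG plus NeutrAvidin and protamine comes to roughly 140 kDa or more, about twice the mass of albumin. The little that crosses the basement membrane meets podocytes first and can bind there. Proximal tubules do reabsorb filtered protein, but substantial uptake would need a leaky filter or small breakdown fragments, and you have normal urinary protein and an intact conjugate.

So expect scattered bright glomeruli against an essentially dark cortex, with tubules at or near the autofluorescence of your uninjected kidney. The signal should sit in the nephrin-positive tufts, perhaps partly punctate after internalisation, and look alike in both siRNA groups because they share the carrier. Book the microscope.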